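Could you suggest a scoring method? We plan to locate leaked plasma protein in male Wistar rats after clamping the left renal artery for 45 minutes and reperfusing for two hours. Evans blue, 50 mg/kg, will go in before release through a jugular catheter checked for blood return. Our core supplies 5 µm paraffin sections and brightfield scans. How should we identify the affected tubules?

People usually fear a missed injection, but your checked catheter makes that unlikely. Think instead about how different the specimen you scan will be from the one you harvest. Colour that is intense through millimetres of fresh material can vanish once that material has been soaked in solvents and shaved thin.

With Evans blue, this can happen even at your dose. The kidney looks dark blue, yet its tubules look colourless on the slide, with or without counterstain. The evidence is qualitative, and the short light path and extraction are just likely explanations. Since the vessels keep their colour, you could easily conclude that the dye arrived and the barrier held.

Identify the tubules by albumin immunostaining, and reserve the blue for gross leak and blood entry. Try rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C, peroxidase-conjugated secondary at 1:400 for 50 minutes, and diaminobenzidine (DAB) for five minutes. Hemoglobin also develops DAB, so quench first and run no-primary and DAB-only controls on injured tissue. Score brown lumens and diffusely brown cytoplasm by zone, ignoring vessel contents and small reabsorption droplets.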